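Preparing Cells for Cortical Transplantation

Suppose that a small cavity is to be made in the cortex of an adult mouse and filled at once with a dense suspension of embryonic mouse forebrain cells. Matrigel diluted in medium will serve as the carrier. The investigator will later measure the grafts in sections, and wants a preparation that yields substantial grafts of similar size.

Suspend the cells in one part cold Matrigel to four parts medium. Although richer mixtures promise firmer support, 1:2 and 1:3 often leave gaps beside the host tissue and produce more variable graft sizes. The 1:4 mixture also yields larger grafts than either 1:3 or 1:5. The reason is not established.

Because laboratories differ in their results, compare 1:4 with the customary mixture in several matched animals each, scoring area, gaps and variability blind at two weeks. Adopt 1:4 unless the customary mixture equals or betters it.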